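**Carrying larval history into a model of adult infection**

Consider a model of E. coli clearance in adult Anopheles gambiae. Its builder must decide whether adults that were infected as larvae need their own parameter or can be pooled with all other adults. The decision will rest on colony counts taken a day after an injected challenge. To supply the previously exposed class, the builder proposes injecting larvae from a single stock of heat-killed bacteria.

Generate the previously infected class with live E. coli. Adults of this species that receive live cells as larvae carry about 60–80% fewer bacteria after challenge than those left untreated. Adults given heat-killed cells as larvae are almost indistinguishable from controls in load. A model fitted to the latter would pool two classes whose loads really differ severalfold.

To obtain suitable data, inject the mesothorax of early fourth instars with about 34,000 colony-forming units of laboratory E. coli in 69 nL of LB. Rear untreated and broth-injected larvae in parallel, with any heated preparation serving only as a comparison. Give five-day-old adults live E. coli by thoracic injection and determine loads after 24 hours. For each sex, express the load in the live group relative to each control.

The resulting parameter describes E. coli load and should not be reused as general resistance. Females infected as larvae gain no meaningful survival advantage against adult E. coli infection, and they are more susceptible to rodent malaria. Decide whether to pool the classes from the contrast between live infection and the controls.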